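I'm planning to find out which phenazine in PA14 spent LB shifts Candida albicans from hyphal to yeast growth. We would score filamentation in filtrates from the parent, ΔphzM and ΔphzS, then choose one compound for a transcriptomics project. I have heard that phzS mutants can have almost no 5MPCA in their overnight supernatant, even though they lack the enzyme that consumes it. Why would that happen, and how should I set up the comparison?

The cause is not known. The effect itself is real in at least one P. aeruginosa strain, where neither phzS mutants nor their parent accumulate substantial 5MPCA in overnight LB. Yet E. coli expressing phzA-G, phzM and a late-frameshifted phzS does produce it. Perhaps production needs a partly intact PhzS, or perhaps Pseudomonas converts the compound by another route. Neither has been demonstrated, and expression levels or culture conditions could account for the difference instead.

You can proceed without settling that. What matters is that an inactive filtrate cannot rule out 5MPCA unless it contains some.

1. Make the E. coli producer your default, with constitutive expression and the phzS frameshift at T998. Grow it overnight in LB at 30 °C under plasmid selection, and filter it.
2. Check what each source contains, since groups differ in what they find. Grow ΔphzS and its parent in your assay medium alongside the producer, filter early and overnight samples, and run LC-MS for m/z 239.0815. Do not rely on redness.
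3. Prepare matching empty-vector filtrate, and confirm that Candida grows and forms hyphae in it. The selection antibiotic carries over. If it interferes, leave it out and recheck the filtrate, as yield is said to fall.
4. Test aerated cultures over a dilution series that reaches half strength and above. The preparation is crude, and its antibacterial activity needs about that much. The dose that affects Candida, if any, must be found directly.
5. Try both filtrates with and without 5 mM dithiothreitol. It increases activity against at least one Klebsiella pneumoniae strain, but keep it here only if it strengthens the effect in producer filtrate and not in the control.

If ΔphzS contains substantial 5MPCA, compare it with ΔphzM. Otherwise, use confirmed producer filtrate against its control, and shortlist 5MPCA for transcriptomics only if the morphology change follows its presence.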